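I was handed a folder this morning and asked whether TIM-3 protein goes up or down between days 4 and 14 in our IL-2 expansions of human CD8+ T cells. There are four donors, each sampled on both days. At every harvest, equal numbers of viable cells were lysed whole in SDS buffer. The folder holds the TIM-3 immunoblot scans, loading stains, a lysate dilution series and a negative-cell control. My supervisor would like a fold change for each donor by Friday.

My first thought is whether the antibody had access to all the protein. Late effectors can keep much of their TIM-3 inside, so staining intact cells can show a decline while the total is actually rising. If these were live-cell flow files, I would need a total measurement alongside them.

These cells were dissolved whole in SDS, though. Surface and internal TIM-3 went into the same lane, and moving protein between the two locations cannot hide it. Ordinary densitometry will answer the question.

I will identify the specific signal using the negative control and check against the dilution series that it lies in the linear range. Then I will subtract local background and inspect the loading stains for transfer problems. With equal cell equivalents loaded, dividing each donor's day 14 signal by the day 4 signal on the same membrane gives the fold change per cell.

I will plot the four ratios and label them as total TIM-3 protein. Whichever direction they show, I can report it without setting up new cultures.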